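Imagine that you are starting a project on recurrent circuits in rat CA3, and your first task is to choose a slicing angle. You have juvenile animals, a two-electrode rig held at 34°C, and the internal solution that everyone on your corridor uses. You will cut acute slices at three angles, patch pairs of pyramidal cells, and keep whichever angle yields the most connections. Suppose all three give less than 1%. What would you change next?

You may be tempted to try a fourth angle, but read the recipe for your internal solution first. It will normally contain about 2 mM Mg-ATP and 0.4 mM Na2-GTP, and with those present, paired recording misses most connections between rat CA3 pyramidal cells. Even a slice full of long, surviving axons can look disconnected, so your low counts do not show that the blade did the damage.

Leave out both nucleotides. You need no replacement ions. Then compare the angles, allowing hundreds of pairs for each and watching for responses that gradually run down.

Is that sure to work? For sequential pairs in juvenile rat CA3 at your temperature, you can rely on the omission to improve detection, from under 1% to around 4%. It does not promise you every connection, since recovery appears to be only partial. In another species or region, it would be something to test, by alternating the two solutions between slices from the same animals and scoring blind.

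For this project, choose your angle using nucleotide-free pipettes, and quote each rate as a minimum.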